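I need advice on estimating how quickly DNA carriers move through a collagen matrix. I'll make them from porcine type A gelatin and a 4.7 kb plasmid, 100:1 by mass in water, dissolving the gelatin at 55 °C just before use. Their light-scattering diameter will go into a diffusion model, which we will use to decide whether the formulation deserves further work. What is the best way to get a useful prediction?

Your prediction depends on how warm the gelatin is when you add the plasmid. With this formulation, combining them at 55 °C produces particles more than twice as wide, and far less uniform, than combining them at 37 °C or room temperature. Since free diffusion varies inversely with diameter, using the stock hot would cut that estimate by over half and could make you reject a useful carrier. Cool the dissolved gelatin to 37 °C, add plasmid at the same temperature, vortex at maximum speed for 1 minute, and put that batch's diameter into your model.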